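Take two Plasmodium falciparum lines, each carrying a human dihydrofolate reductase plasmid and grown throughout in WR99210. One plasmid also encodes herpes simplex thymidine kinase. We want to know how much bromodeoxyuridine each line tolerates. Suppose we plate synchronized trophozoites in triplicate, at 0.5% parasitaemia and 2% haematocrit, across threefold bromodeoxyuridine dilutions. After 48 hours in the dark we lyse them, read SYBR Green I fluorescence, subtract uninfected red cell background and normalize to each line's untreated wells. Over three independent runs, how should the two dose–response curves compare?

Bromodeoxyuridine is a thymidine analogue that must be phosphorylated before it can enter DNA. P. falciparum makes its pyrimidines de novo and has no thymidine kinase, so it normally incorporates almost none. The herpes enzyme supplies that missing first step, allowing the analogue into the nucleotide pool and then into newly made DNA, where heavy substitution is toxic. SYBR Green I reports parasite DNA, because mature red cells have no nuclei. By starting with trophozoites and waiting 48 hours, we cover schizogony, reinvasion and growth into the next cycle, so failure to produce viable progeny lowers the signal.

We might wonder about WR99210, since an antifolate can deplete thymidylate and favour incorporation of an analogue. However, both lines carry human dihydrofolate reductase, which keeps thymidylate synthesis running under selection, and each is normalized to its own untreated wells in the same drug. Any residual folate stress could not give the control line the means to phosphorylate bromodeoxyuridine.

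We therefore expect the thymidine kinase line to be much more sensitive, with a sigmoidal curve shifted well to the left and a substantially lower IC50 in all three runs. The control line should stay near 100% across concentrations that inhibit the kinase line, falling only at much higher doses, if at all within our range. The exact size of the shift depends on kinase expression, and we will read it from the fitted curves.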